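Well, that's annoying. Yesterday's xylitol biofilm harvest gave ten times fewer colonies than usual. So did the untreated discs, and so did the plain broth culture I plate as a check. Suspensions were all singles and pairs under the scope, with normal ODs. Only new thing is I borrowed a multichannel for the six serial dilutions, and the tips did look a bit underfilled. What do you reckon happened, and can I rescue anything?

The multichannel very probably underdelivered. The broth control dropped too, and your ODs and microscopy argue against poor growth or clumping. The error compounds: transferring about 13 µl instead of 20 into 180 µl leaves you roughly tenfold low after six steps.

1. If you kept the undiluted suspensions cold, redilute and plate them today with a trusted pipette. Include the saved broth as a check, and record the delay, since treated cells may survive storage differently.
2. Before anyone adjusts the multichannel, weigh ten water deliveries per channel using yesterday's tips and setting, taking 1 mg as 1 µl. About two thirds of the expected weight would explain your loss. If it passes, yesterday's tips may have been loose, so compare both pipettes on one broth culture.
3. If the channels are consistently and equally low, treated to control ratios from the same dilution should hold. You can estimate absolute counts using the true dilution factor per step, which is transfer plus diluent volume, divided by transfer volume. Label these as corrected estimates.
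4. If delivery varies, or you need publishable counts, repeat the experiment.

Next time, use tips that fit that pipette, seat them firmly and check the liquid levels at each transfer. Keep the suspensions refrigerated until you've read the plates.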